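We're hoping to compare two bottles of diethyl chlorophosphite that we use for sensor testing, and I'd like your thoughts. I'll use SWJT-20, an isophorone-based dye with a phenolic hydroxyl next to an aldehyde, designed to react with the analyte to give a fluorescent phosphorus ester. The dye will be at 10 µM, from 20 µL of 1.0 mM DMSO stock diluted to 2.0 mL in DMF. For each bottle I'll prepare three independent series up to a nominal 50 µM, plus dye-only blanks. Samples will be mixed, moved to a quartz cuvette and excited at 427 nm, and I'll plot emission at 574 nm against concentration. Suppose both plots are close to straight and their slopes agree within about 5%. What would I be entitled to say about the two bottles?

My first reading is that the bottles are equivalent for your purpose. The slope measures response per nominal amount of reagent, and with the same dye, solvent and settings, matching slopes mean matching effective strength. If one bottle delivered only half as much reactive material, I would expect about half the slope. The straight plots help, because they show you aren't simply exhausting the dye and getting the same ceiling from both.

The thing I would think about is the delay between mixing and reading. Phosphorus(III) esters can hydrolyse or oxidise, so the signal might drift while you transfer the sample. Would that change the comparison? Both bottles give the same product in the same DMF, and both go through the same handling. If a similar fraction faded before each reading, both slopes would fall by the same factor and their ratio would survive. If fading were fast enough for ordinary variations in handling to matter, you would expect scattered points and disagreement among the independent series. To hide a real difference, you would have to read the stronger bottle consistently later, by just enough to cancel its advantage. Nothing in your procedure suggests that, so I wouldn't let it weaken the conclusion.

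You would be entitled to say that the two bottles give the same SWJT-20 response to within about 5%, up to a nominal 50 µM under these conditions. Report the slope ratio with its uncertainty from the three series per bottle. This is a relative comparison, so it doesn't assign an absolute purity to either, but it does support using them interchangeably for this sensor testing.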